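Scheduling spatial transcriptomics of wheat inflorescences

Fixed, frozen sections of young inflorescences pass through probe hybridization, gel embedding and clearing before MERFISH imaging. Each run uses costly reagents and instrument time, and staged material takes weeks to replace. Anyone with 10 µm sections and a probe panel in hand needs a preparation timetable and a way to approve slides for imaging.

Animal protocols end clearing at transparency. Wheat may never get there, probably because its walls survive protease and detergent, so that rule could reject every usable slide.

1. Before hybridization, photograph autofluorescence at 10× in the DAPI channel. Record the illumination so that later images are comparable.
2. Photobleach in 70% ethanol for 3–8 hours and photograph again. Use the longer times for bright samples, because their glow obscures transcript spots.
3. Once sections are hybridized and embedded, give them one day at 47 °C in clearing buffer with proteinase K. Visible tissue does not justify a second digestion.
4. Change to buffer without enzyme at 37 °C for one to four days, which accommodates the instrument queue.
5. Inspect autofluorescence on the run day, before stain adds its own signal. If it is high, bleach for another 3 hours.
6. Apply DAPI and PolyT and verify the staining. Approve slides with reduced background and distinct nuclei, however visible the tissue is.

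These timings are workable but have not been optimized. Archive your photographs and learn an acceptable background level from your first runs.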